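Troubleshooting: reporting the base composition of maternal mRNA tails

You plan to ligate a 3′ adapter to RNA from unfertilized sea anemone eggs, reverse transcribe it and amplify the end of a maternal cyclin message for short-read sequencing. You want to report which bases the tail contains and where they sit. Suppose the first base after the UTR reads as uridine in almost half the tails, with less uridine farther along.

Likely cause: This workflow gives far more first-position uridine on such messages than ribodepleted RNA-seq does. The leading explanation is inflation by the workflow, perhaps through homopolymer errors or leftover UTR bases, although the uridine could instead belong to short-tailed or stage-specific molecules that other methods tend to miss.

Main check: Prepare an independent library from unfertilized eggs without adapter-anchored, gene-specific PCR. In ribodepleted RNA-seq, collect cyclin reads crossing from UTR into tail and verify the boundary against the genome. At each position, divide the uridine count by the number of tails extending that far. A few dozen reads will separate almost half from a few percent. Compare the presence, frequency and location of non-A bases between methods, taking neither as the true value.

Checks that fall short: Deeper sequencing and reanalysis keep the original library's biases. Sanger clones pass through the same ligation and RT-PCR.

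Action: Interpret the features both methods show. Unless the junction uridine is among them, list it as an unresolved amplicon observation and attach no mechanism.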